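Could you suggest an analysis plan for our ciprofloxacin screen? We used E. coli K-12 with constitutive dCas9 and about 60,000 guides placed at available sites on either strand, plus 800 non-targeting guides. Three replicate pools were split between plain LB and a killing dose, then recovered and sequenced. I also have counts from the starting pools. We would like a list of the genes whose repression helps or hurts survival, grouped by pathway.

Guides pairing with the template strand repress mildly, and for dosage-sensitive genes such as ribosomal genes, that is enough to give a phenotype. With constitutive dCas9, the strong coding-strand guides against those genes were probably lost before treatment. Keeping only the strong orientation would therefore hide a pathway that I expect to protect when repressed.

Label guides by strand and never average the two classes together. From frequencies, calculate log2(drug/untreated), and set a count cutoff where replicates stop agreeing. Score genes from coding-strand guides if at least two pass in the untreated pool. For essential genes that have lost them, score template-strand guides as labeled partial loss-of-function alleles.

Use only your non-targeting guides as the null. Calculate Z = (gene mean − null mean)/null standard deviation, and run Mann-Whitney tests with multiple-testing correction.

Then plot template-strand guides by pathway. Expect ribosomal genes to shift upward together, although any flat gene is inconclusive. Look for a modest cost in log2(untreated/initial), and confirm protection with absolute colony counts, because slow growth alone can mimic enrichment.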